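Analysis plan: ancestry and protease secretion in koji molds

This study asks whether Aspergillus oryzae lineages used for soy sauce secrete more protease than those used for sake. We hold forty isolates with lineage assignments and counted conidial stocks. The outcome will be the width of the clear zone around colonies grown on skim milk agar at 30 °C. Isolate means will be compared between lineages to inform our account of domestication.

The usual first choice would be to measure plates straight from the incubator. However, this species can grow across its halo as it develops, so a lineage difference in spreading could masquerade as a difference in secretion. An earlier endpoint risks insufficient enzyme.

We will therefore take the outcome after 3 days at 30 °C followed by 7 days at 4 °C. Refrigeration arrests the colony while existing protease continues to clear the surrounding agar.

Replicate plates of equal depth and identical nitrate-free composition will receive about 1,000 conidia. Edges will be marked and photographed before chilling, and plates protected from drying. On day 10, we will report colony diameter C, clearing diameter H, and the outcome, (H − C)/2.

Because the timings have not been optimized, a pilot must confirm stationary edges, clearing beyond a known producer, and opaque blanks. If free agar is scarce, growth will be shortened for all isolates.

Cold development may favor certain enzymes, so any lineage effect will require confirmation in supernatants at fermentation pH and temperature.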